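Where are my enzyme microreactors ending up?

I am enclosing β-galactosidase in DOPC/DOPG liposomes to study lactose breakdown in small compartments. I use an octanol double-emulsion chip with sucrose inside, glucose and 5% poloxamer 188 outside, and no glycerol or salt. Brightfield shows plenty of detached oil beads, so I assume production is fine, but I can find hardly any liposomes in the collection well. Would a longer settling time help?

First find out whether they survive, because burst liposomes leave oil beads too. With no glycerol, 5% poloxamer can break the membrane as the octanol pulls away. Some labs lose nearly everything, others have no trouble, and nobody knows why.

Do a short run with calcein inside and a fluorescent lipid. Plenty of filled rings means that your recipe works and brightfield was hiding them. A glowing background with oil and hardly any rings points to bursting, which settling cannot fix.

In that case, try cutting the outer poloxamer to 0.1% w/v (1 mg/mL), with 0.02% inside, and image again. This is the change that matters most.

Should the survivors keep their oil caps, slow the stream to around 1 mm/s for 30 seconds, in a channel whose height is the droplet diameter divided by 1.2. You can also enrich the oil to 25 mg/mL of 2:1 DOPG:DOPC. As a last resort, spin for one minute at 2,000 × g. Those remedies rest on a single setup with salt-free solutions, so recheck if you add enzyme buffer.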